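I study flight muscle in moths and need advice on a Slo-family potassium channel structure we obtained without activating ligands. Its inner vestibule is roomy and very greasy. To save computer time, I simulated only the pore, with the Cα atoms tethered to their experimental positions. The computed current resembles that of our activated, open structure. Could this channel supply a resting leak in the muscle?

Those runs cannot establish a leak, because tethered helices cannot make the small inward shift that may dry a greasy vestibule and stop ions. Take both water-filled systems and switch off all protein tethers. Relax them without a field for at least 200 ns, longer if hydration or helix separation still drifts. Then compare currents in five to ten untethered, microsecond-long replicas each. If only the ligand-free pore loses much of its water and most of its current, its relaxed state is non-conducting. Evidence for this behavior covers few channels, so let that comparison decide for yours.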